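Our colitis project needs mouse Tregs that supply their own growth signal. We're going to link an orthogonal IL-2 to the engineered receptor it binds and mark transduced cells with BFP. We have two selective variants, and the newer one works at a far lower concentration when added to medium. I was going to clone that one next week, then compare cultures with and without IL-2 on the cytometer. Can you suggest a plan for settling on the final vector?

Clone the older one too. Success in the medium doesn't tell you which will work attached to the receptor, where a weak variant can sustain Tregs that a potent variant hardly supports. Only one ligand pair underlies that finding, so yours could fall either way.

Make both with a matching series of glycine-serine and CD25-derived linkers, because they may favor different ones. Grow BFP-positive and BFP-negative cells together with no IL-2, and carry receptor-only, starved and IL-2-fed cultures alongside. Record the BFP-positive proportion one day and five days into withdrawal, and rank vectors by the second figure divided by the first.

Check phospho-STAT5 at 15–18 hours and day three after transduction, remembering that a positive stain alone doesn't prove support. Set aside any vector that also lights up BFP-negative cells. Back up the ranking with Bcl-2 and dye dilution, and verify that native cytokine responses remain.

Use the top remaining vector, whichever ligand it holds, and restrict it to Tregs before the colitis work, since a working fusion can worsen damage by autoreactive conventional T cells.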